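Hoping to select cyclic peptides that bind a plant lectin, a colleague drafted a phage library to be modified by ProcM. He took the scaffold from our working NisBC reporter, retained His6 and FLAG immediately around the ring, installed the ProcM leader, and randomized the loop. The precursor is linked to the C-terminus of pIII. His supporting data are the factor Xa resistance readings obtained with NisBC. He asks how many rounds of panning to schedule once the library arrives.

The panning schedule depends on whether this library will contain rings, and the NisBC readings cannot establish that. The fixed tags belong to the substrate in every clone. Highly charged FLAG beside the ring can leave ProcM with no cyclized product, despite its matching leader and broad natural substrate range. Extra rounds might then simply enrich linear binders.

He should hold the order and build two single reporters in the intended pIII format, one with FLAG and one with the more neutral HA, both retaining His6 and the factor Xa site. After producing them with ProcM, he should capture by one tag, detect the other, and calculate 100 × digested signal / mock-digested signal. No-enzyme samples and alanine replacements of each ring residue define background. Resistance that persists with threonine replacing serine supports enzymatic closure.

HA is the likelier scaffold, although that expectation comes from only one reporter design. He should order the library in a version that clearly exceeds background, then set the number of rounds by following enrichment.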